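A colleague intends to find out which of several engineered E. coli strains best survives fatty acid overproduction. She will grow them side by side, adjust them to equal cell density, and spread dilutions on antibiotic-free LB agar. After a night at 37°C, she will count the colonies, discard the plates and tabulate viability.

The plating is sound, but she should keep the plates. Moved to room temperature after the first night, some producers reportedly go on yielding new colonies until about day five, although a closely related strain is done by day two. Her morning count could therefore understate survival. Marking down the latecomers would also be wrong, because they can be much more viable than a quick strain, or no better.

She should mark the first colonies, keep the plates from drying on the bench, and recount until every strain levels off. Only those last counts should enter her table.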